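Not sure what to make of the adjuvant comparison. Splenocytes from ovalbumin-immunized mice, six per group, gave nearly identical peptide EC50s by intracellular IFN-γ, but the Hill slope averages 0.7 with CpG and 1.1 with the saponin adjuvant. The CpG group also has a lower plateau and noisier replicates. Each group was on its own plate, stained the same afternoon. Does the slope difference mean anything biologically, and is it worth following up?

Probably not much as it stands. Adjuvant is completely confounded with plate, and a lower, noisier response is just where Hill slopes are poorly estimated. It deserves a reanalysis and perhaps one clean repeat, but I wouldn't immunize more mice for the slope alone.

Start with the fits, since slope trades off against a poorly defined top or bottom. Fit each mouse separately using background-subtracted data, because averaging mice with different EC50s flattens the curve. Check the confidence intervals, whether both plateaus are reached, and whether one or two animals drive the difference. Look at event counts too: a point based on 25 positive cells carries about 20% counting error.

Next comes a plate effect. Separate dilution series, carryover on tips or uneven permeabilization could change the slope, plateau and scatter. Compare viability, background and any positive controls between plates. If these are also worse on the CpG plate, I'd distrust the lower plateau as well.

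The biological possibility is that CpG primes cells with a wider spread of activation thresholds around the same midpoint. Going from 10% to 90% of the maximum takes about a 500-fold increase in peptide at a slope of 0.7, versus about 55-fold at 1.1. With percent-positive data, that would reflect variation among cells and would not demonstrate TCR cooperativity. A highly sensitive minority could also flatten the fit while barely moving the EC50. Plot each mouse's points as a percentage of its maximum and look for a low-dose tail, which a single sigmoid smooths away.

If the difference survives reanalysis, use frozen splenocytes or your next planned cohort. Put three mice from each group on each plate, with 10 to 12 doses from one master dilution series and a shared reference sample. Use half-log steps around the EC50, then tenfold steps to about five logs below it. Acquire enough cells for several hundred positive events at the plateau. Decide beforehand to also compare the lowest dose giving twice background, bearing in mind that response size and background affect it too.

Should CpG still give shallower curves or a tail, tetramer dissociation or single-clone titrations would be a reasonable next step. Until then, report similar EC50s, with a possibly smaller response after CpG.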